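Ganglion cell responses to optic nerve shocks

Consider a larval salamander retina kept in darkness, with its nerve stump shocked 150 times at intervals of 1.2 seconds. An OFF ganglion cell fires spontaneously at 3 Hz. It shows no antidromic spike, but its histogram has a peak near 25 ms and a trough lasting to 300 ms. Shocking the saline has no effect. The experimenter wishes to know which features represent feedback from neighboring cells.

Each feature requires its own test. A missing antidromic spike and an ineffective saline shock both leave open that nerve stimulation changed the cell's own excitability.

Block gap junctions with 100 µM meclofenamic acid, repeat the series, and compare peak and trough with the 320 ms preceding each shock. Typically the trough disappears, verifying drug action, while the peak remains. The trough is thus the better evidence of feedback. A persisting peak should not be credited to coupling. It may be partly intrinsic, although incomplete blockade, excitatory synapses and efferent fibers are not excluded.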